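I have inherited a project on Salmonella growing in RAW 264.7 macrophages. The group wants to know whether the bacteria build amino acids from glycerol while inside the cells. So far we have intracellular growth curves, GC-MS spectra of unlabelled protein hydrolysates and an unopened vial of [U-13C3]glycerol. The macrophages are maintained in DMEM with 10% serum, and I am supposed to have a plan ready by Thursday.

The usual move would be to add tracer to our normal medium, perhaps with less glucose, but that risks a false negative. In Listeria-infected J774A.1 cells, even 2.5 mM glucose can abolish glycerol labelling in host and bacteria while the cultures look fine. Glucose may hinder entry into the host cell. The evidence comes from one cell line, so I need to pilot our system with and without glucose.

I will grow the cells normally, wash at infection, and give them glucose-free medium with 20 mM labelled glycerol and 2 mM glutamine. Later changes will stay glucose-free. Parallel wells will get tracer plus glucose. To protect the cells, I will stop at about six hours and compare viability and bacterial counts.

Host and bacterial protein will go through GC-MS separately, with correction for natural abundance. Bacterial enrichment well above the host's would suggest direct use. If both are blank, I will suspect delivery and conclude nothing about Salmonella. Labelling without glucose will not tell me how much glycerol contributes in normally fed cells.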